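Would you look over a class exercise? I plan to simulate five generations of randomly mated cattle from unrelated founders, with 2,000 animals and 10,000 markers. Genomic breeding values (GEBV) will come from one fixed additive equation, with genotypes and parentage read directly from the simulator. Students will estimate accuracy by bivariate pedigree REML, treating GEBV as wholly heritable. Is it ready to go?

I paused at the heritability, because a wrongly preset term passes its error to the fitted ones. Molecular models with badly chosen single-atom energies can predict impossible energy drops, probably for that reason. In real herds, genotyping, imputation and pedigree errors probably give GEBV a residual, and denying it should distort accuracy.

Your exercise has no source for that residual. Genotypes and parentage are exact, and a fixed sum of marker effects is inherited additively, just as the pedigree model supposes. The preset value is true by construction.

Go ahead. Hold the GEBV residual variance at a tiny positive value, omit the residual covariance, and have the students report the genetic correlation with its standard error.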